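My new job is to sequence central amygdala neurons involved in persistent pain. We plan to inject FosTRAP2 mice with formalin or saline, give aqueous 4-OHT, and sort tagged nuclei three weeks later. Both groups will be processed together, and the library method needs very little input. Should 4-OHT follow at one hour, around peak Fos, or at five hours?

Most people would fret about collecting enough nuclei, but our low-input method eases that concern. What catches my eye is that preparing the reference may generate the signal, in which case the comparison understates the effect. Freshly crushed rock can yield more extractable material than weathered rock, probably because of the crushing, so subtracting it hides weathering products.

For us, handling and puncture are the crushing. They activate amygdala neurons, and early dosing would put those cells into both libraries. Pain-related differences would be diluted, and the saline sample couldn't tell me which individual nuclei to discard.

I'll choose five hours, even at some cost in yield. Saline still adds labeling at two hours but adds little at five, when formalin continues to drive it. As support for the exact delay is thin, I'll check both times histologically against 4-OHT-only mice before sorting anything.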